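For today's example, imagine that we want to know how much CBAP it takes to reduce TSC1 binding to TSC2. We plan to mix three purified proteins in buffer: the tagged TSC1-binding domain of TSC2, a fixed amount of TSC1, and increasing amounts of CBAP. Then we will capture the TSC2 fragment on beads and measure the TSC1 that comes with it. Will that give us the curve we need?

Yes, it will. You may hesitate if you know how these proteins behave in Jurkat cells. There, deleting CBAP increases the TSC1 found in a pan-Akt pulldown, and yet antibodies against the TSC subunits reveal no change. So when we ask about kinase-bound complexes in a lysate, we begin by catching the kinase.

But look at what goes into our tube. We have a piece of TSC2, we have TSC1, and we have CBAP. With no Akt present, there is no Akt-bound population to overlook. The fragment is the very thing the other two proteins compete for, which makes it the right handle.

So hold the fragment and TSC1 constant, let each mixture equilibrate, and wash every sample the same way. Include beads without the fragment to measure sticking. Subtract that background, divide the TSC1 signal by the recovered fragment, and set the sample without CBAP to 100 percent. Plot the values against CBAP concentration and read off where binding falls by half. We capture the TSC2 fragment, exactly as planned.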